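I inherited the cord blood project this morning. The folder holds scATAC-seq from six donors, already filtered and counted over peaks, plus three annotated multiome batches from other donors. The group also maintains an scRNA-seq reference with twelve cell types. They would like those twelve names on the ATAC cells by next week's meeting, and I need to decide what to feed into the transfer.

In any single cell, most peaks have no fragments, even where the chromatin is open. I am tempted to keep peaks because the multiome lets me and they include distal enhancers. Still, gene totals are steadier, and that seems to matter more for labelling.

So I will count fragments across gene bodies plus 2 kb upstream, treating multiome and query identically, and call these matrices Z. I will code the reference labels as +1 and −1 and regress them on normalized RNA by partial least squares, starting at twelve components and cross-validating. Applying that model to multiome RNA and rescaling gives continuous scores S. A second such regression fits S ≈ Z_multiome C. Each query cell then takes the largest entry of rescaled Z_query C.

I should not assume the gain carries over to cord blood, since the evidence is slim, particularly for fine types. I will train through each multiome batch, predict the other two from ATAC, and compare mean per-type error for genes and peaks using harmonized labels.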